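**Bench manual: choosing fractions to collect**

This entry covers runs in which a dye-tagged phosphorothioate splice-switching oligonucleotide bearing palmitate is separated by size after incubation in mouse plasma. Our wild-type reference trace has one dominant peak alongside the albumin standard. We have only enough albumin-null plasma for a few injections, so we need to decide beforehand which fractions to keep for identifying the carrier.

1. Always keep the 60–80 kDa fractions. Collecting only lipoproteins assumes that they inherit albumin's cargo, yet the main peak may well stay put.
2. Measure Kd for albumin, HDL, LDL, transferrin and histidine-rich glycoprotein (HRG) by fluorescence polarization with 2 nM probe. Repeat without palmitate to reveal backbone binding. HRG matters most here, being both albumin-sized and a low-nanomolar binder.
3. Divide each binding-site concentration by its Kd to obtain w, because abundance and affinity jointly decide occupancy. Estimate each share as w/(1 + Σw).
4. Set albumin to zero and enter measured knockout concentrations, since many remaining proteins roughly double. Total the shares within each size window to prioritize fractions.
5. Save the lipoprotein fractions too, and run free probe and unconjugated controls. The expectation rests on little evidence, and columns can lose complexes that dissociate quickly.
6. Test the leading candidate by depletion and add-back. Elution beside the albumin standard cannot identify a protein, even in wild-type plasma, and HRG's role is unconfirmed.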